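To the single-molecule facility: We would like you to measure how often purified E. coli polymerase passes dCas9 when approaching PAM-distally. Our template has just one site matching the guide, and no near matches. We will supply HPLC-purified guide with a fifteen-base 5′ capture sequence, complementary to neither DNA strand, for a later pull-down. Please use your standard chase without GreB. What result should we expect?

Thank you for the request. Off-target binding is what most users worry about, but your template offers no second site.

We did notice that your construct leaves a strand trailing from the edge where disassembly begins. Although that can look like an extra obstacle, it probably gives the advancing enzyme an easier start at separating the pair.

In your assay, that strand is the capture sequence, and the pair is the guide and its DNA target. Expect read-through above the roughly 40% typical of a plain guide, though we can't say how far above. Taken alone, the figure would understate how well your site can block.

Unpaired 5′ extensions weaken dCas9 in this orientation, so please also send the guide without the capture sequence. If you want a stronger block, send a third with a six- or seven-base inverted repeat that pairs with the displaced DNA strand. Bridging the bubble like this should bring read-through to about 10%. We will pilot them under identical conditions and correct each for its own spontaneous dCas9 loss.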